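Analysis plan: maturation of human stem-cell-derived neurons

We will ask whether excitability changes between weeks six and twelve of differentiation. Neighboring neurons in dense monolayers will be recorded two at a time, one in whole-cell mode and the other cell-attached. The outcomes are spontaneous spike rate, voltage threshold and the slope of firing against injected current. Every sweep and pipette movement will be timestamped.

Conventionally, sweeps are accepted once the seal and input resistance are stable, but that rule admits cells still affected by the pipette. Approach and seal formation mechanically provoke a traveling calcium rise, after which responding neighbors fire more readily for minutes with no resistance change. Filling pipettes with bath solution offers no protection. If cell coupling changes with age, this artifact could pass for maturation.

Eligibility will therefore depend on elapsed time. At both ages, acquisition will start ten minutes after the last seal or aborted approach in the field, with spontaneous activity preceding current steps. Anything earlier, including cell-attached spikes, will be excluded.

This interval is borrowed from rat cortical cultures at room temperature and needs confirming in human cells. In pilot pairs, we will measure a recovered cell's threshold and gain before the second approach and about 2, 5 and 10 minutes after sealing. Cells showing a slow depolarization on approach will be analyzed separately, because pooling dilutes their change. We will extend the interval if they have not regained baseline or per-minute spike rates are still drifting.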